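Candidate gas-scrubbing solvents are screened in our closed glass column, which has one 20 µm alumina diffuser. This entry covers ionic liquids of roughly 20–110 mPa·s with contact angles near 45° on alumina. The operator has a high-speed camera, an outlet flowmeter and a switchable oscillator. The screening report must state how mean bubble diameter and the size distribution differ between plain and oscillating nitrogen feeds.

The essential rule is to finish the steady measurements before the diffuser is ever pulsed. Afterward, expect steady bubbles around 25–45% smaller for half an hour, and possibly until the diffuser is dried. Interleaving the feeds therefore undervalues the oscillator.

1. Assemble the column clean and dry, because liquid pulled into the pores is the probable cause of this lingering change.
2. Check leaks and focus under steady gas. Adjust the oscillator only with the column shut off from it, since setup pulses also count as exposure.
3. Wait for a stable size, then acquire the entire baseline. If the oscillatory block will last forty minutes, spread the baseline over forty too, so that drift is visible. Inspect the files now, because retakes will require starting over.
4. Engage the oscillator and restore the same mean outlet flow, as flow itself affects size. Let size stabilize and acquire all oscillatory footage.
5. If time permits, resume steady gas and film periodically for an hour or more. Label this third condition by minutes since switching. It reflects the pulsing, so never merge it with the baseline or correct drift with it.
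6. Calculate number-mean diameters before (S), during (O) and after (P) oscillation. Report the reduction, 1 − O/S, and the carryover, 1 − P/S. Because the order is fixed, S − O must clearly exceed extrapolated baseline drift.
7. Overlay the histograms. Carryover often resembles a mixture of the other two distributions. A plateau does not prove recovery, so require both mean and shape to return within baseline scatter.
8. For an independent replicate, drain, clean and dry the column and diffuser, then confirm that S returns. Recordings from one fill are repeated measurements of one run.
9. If solvent allows, run a fresh fill on steady gas throughout to isolate the effect of time. The evidence behind this procedure is slim, and sealing may strengthen the memory. Viscosity alone will not predict it, so interleave only after demonstrating that it is negligible here.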